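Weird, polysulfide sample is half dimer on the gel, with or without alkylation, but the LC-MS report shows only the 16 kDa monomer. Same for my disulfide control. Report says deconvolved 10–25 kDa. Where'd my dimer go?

Your dimer is probably still in the raw data. At 32 kDa, it falls outside the 10 to 25 kDa deconvolution window, which also explains your disulfide control.

1. Ask for reprocessing over 10 to 70 kDa across the whole protein elution, since the dimer may elute later.
2. Check the raw spectrum for peaks between the monomer's charge states. Those are odd dimer charges, while even ones can masquerade as monomer.
3. Expect twice the monomer mass minus 2 Da for a disulfide, plus 30 for a trisulfide and plus 62 for a tetrasulfide.

If the control still shows no dimer, ask whether DTT or TCEP was added and rerun without it. Use the gel for proportions, since monomer and dimer ionize differently.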